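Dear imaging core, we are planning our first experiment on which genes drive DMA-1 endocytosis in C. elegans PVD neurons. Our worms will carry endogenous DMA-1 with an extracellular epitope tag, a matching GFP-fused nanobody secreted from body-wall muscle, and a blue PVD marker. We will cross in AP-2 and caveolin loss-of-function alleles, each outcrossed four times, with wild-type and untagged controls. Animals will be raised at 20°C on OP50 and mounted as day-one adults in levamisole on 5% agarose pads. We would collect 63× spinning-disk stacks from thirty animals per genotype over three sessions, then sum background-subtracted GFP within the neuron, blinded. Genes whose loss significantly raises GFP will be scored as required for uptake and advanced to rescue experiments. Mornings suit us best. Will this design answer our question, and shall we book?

Your scoring rule assumes that less uptake means more neuronal GFP, so it helps to follow the label. The nanobody binds DMA-1 at the surface, enters with it, and then recycles or reaches acidic compartments where GFP dims and is degraded. PVD dendrites are mostly too thin for a spinning disk to separate membrane from interior, so your sum will include both surface and endosomal signal.

Blocking uptake should enlarge the surface pool while shrinking the internal one. If internalized GFP disappears quickly, the total could rise as you expect. If it lingers, wild-type neurons will accumulate nanobody, and a true uptake mutant could look unchanged or dimmer. Meanwhile, a mutant with normal uptake but poor acidification, slower degradation or more DMA-1 could look brighter. Rescue would not distinguish these cases, because it would reverse any of them.

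Nanobody supply matters too. These alleles act throughout the animal and could alter muscle secretion or clearance by coelomocytes, changing labelling without affecting PVD trafficking. Your untagged controls cover nonspecific uptake, but cannot reveal how fully the receptor is labelled. I am less concerned about levamisole and the pads, which are shared across genotypes, or altered arbor size, which the blue marker will show.

I am fairly confident that the present design risks both missed genes and false hits, so I would make two changes before booking the full series. First, add an acid-tolerant red protein such as mCherry to the GFP nanobody. Surface receptor will then show both colours, while label delivered to acidic compartments will appear mainly red. Score those red puncta relative to green dendritic signal, which also reduces dependence on supply and expression. Second, book one morning to pilot this in wild-type, untagged and AP-2 animals. An uptake defect should reduce tag-dependent red puncta while preserving or raising smooth dendritic signal, whereas a later trafficking defect should leave vesicles bright in both colours.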